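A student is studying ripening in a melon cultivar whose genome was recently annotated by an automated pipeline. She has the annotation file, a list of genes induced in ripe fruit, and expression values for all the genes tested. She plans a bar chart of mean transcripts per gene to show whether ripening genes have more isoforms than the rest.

**Question 1. What should she inspect before averaging?**

She should tabulate distinct transcripts per gene across the unfiltered file. A tail that ends sharply, particularly with a crowded last value, suggests a retention limit. Ensembl's Atlantic salmon annotation, release 112, ends at ten, apparently for technical reasons, although that is unconfirmed. Her melon file needs its own check, and a gradual taper would require no exclusions.

**Question 2. Suppose her counts halt abruptly at eight. How should the chart change?**

Eight now means "eight or more", so ordinary means would probably understate any gap. She should show each group's fraction at eight, then average without those genes in both groups. The caption must restrict the means to genes below eight. This removes ambiguous values but lowers the means and may not reduce bias.

**Question 3. How can she tell whether those genes decide the answer?**

She should run an expression-stratified permutation Wilcoxon test twice, omitting them once and tying them in the highest rank once. Conflicting conclusions mean that her finding depends on uncertain counts, and she should say so.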